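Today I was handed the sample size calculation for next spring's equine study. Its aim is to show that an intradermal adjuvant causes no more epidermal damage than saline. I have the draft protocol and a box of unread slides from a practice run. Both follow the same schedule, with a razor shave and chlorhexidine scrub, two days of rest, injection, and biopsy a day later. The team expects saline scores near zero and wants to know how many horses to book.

Check the control epidermis and settle the skin preparation before calculating any number. That is what I will tell the team, because I cannot assume those saline scores will be near zero. Horse skin can remain microscopically ulcerated several days after shaving and scrubbing, however well it looks.

This matters especially when we hope to show no difference. If preparation has already stripped patches of epidermis, adjuvant and saline could score alike even if the adjuvant is harmful. More horses would only make that misleading answer more precise.

First, I will have the practice slides read blind, with separate scores for epidermis, papillary dermis and reticular dermis. I am looking for focal ulcers with macrophages beneath them and perivascular infiltrates dominated by lymphocytes. Neutrophils may vary and extend deep.

Second, I need a pilot, since the evidence is too thin to supply an ulcer rate or a safe waiting period, or to separate razor from scrub. I will compare our schedule with gentle clipping followed by shaving immediately before biopsy. That ought to leave little time for inflammation, but it has not been validated. Each preparation gets uninjected, saline and adjuvant sites with identical local anaesthetic, and I will sample untouched skin too.

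Third, I will budget for horses receiving vehicle alone, in case a systemic response raises cell counts at treated horses' saline sites.

Fourth, I will add calprotectin staining, as H&E may miss dermal differences. We will average positive myeloid cells across five random fields in each dermal layer, avoiding epidermis and hair sheaths because they stain, and compare sites within each animal.

Finally, once a preparation leaves controls intact, I will calculate numbers from the spread of paired epidermal differences under that preparation and the largest excess we would accept. If controls stay ulcerated, I cannot promise a safety conclusion at any size.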